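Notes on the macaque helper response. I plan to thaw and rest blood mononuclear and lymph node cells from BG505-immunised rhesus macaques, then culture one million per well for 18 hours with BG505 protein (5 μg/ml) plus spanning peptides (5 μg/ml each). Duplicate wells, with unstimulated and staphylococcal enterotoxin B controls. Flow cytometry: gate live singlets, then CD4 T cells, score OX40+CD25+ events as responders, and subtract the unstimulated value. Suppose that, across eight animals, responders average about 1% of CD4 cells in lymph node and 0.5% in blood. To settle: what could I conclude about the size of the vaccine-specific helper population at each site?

I first need to ask what the subtraction removes. It takes out cells that would be OX40+CD25+ anyway, including some regulatory T cells. But the antigen wells also contain IL-2 and other signals from responding cells, which the unstimulated wells lack. Regulatory cells already express CD25, respond strongly to IL-2 and readily raise OX40, so they can enter the gate during those 18 hours. Some may also recognise BG505 themselves. Neither contribution cancels, and neither is a helper response.

Could that be large enough to matter? If regulatory cells are roughly 5% of CD4 cells, moving just one in twenty into the gate adds 0.25 percentage points. That would be half the blood signal and a quarter of the lymph node signal. These figures are illustrative, but so small a shift is quite plausible. I can't assume it cancels between sites either, because their regulatory populations differ in abundance and activation. The enterotoxin control only shows that the cells can respond.

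I also wonder whether the protein or concentrated peptides cause activation unrelated to vaccination, through impurities or solvent. With clean reagents and a matched vehicle I expect this to be smaller, and pre-immunisation cells would check it.

I would therefore report about 1% in lymph node and 0.5% in blood as BG505-induced OX40+CD25+ CD4 cells. That supports a response at both sites, but probably overstates the conventional helper frequency, by an amount this panel cannot reveal. It also doesn't establish twice the helper frequency in lymph node. I would add FOXP3, ideally with Helios because activated conventional cells can express some FOXP3, exclude regulatory cells from both stimulated and control wells, and then subtract. CXCR5 and PD-1 would additionally identify the follicular helper share.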